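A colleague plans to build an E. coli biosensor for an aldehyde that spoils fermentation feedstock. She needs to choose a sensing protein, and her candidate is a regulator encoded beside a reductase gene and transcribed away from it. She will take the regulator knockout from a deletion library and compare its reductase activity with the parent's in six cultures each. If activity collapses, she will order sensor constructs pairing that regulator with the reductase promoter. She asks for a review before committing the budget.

The order depends on the regulator controlling that promoter, and the proposed comparison cannot yet establish this. Genes that point away from each other have their starts close together, so deleting one can take the other's promoter and first codons with it. That would very likely inactivate the reductase, whatever the regulator does. All six cultures would agree because all six would lack the same DNA.

Such an overlap exists in the Keio yqhC knockout, which lacks the start of yqhD. That regulation happens to be real, but the strain is no evidence for it. One locus does not tell us how often this occurs, so her strain needs its own check.

The most valuable step comes before any culture is grown. She should align the homology arms of the construction primers to the parent genome, or sequence both cassette junctions. She should then examine both strands of the replaced interval for neighboring coding sequence, promoters, ribosome binding sites and regulator binding sites. With those intact, her comparison needs only a cassette control.

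If the interval reaches the reductase gene or its control region, the work changes as follows.

1. She should report the strain as a combined disruption. Removing the cassette will not bring back the lost bases.
2. She should delete a smaller stretch within the regulator's coding sequence, keep the intergenic DNA, and sequence the junctions. Where control boundaries are unclear, one workable approach is to start one deletion just after the start codon and another farther in.
3. She should measure activity in the new mutant, the library strain, the parent, a reductase knockout, an unrelated knockout with the same cassette, and knockouts of any co-regulated genes.
4. She should supply only the regulator on a plasmid. This should restore activity in a clean mutant, but cannot mend a broken reductase gene.

My recommendation is to map the deletion now and hold the sensor order until a strain with an intact reductase locus shows the dependence.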